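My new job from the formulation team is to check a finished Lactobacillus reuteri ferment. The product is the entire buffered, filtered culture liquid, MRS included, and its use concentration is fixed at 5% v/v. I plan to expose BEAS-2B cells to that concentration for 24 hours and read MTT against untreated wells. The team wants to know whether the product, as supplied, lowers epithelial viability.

The usual comparison is treated against untreated cells, and its flaw is that it lumps the broth together with whatever the bacteria made. That matters when someone wants to credit bacterial products with an effect. Plain MRS halves the MTT signal of this line at roughly 3% in a day, so for that question I would titrate the broth and stay where it leaves about 90% of the signal.

But my question concerns the product as supplied, and MRS is one of its ingredients. Any damage from the broth belongs in the answer. Dividing by a matched broth control would cancel part of the very effect I have been asked to measure, and diluting further would test a concentration the team does not use.

So I need replicate wells at 5%, untreated wells, and cell-free blanks for each mixture. I will subtract the blanks, divide treated by untreated absorbance, and repeat on independent cultures. A substantial drop would not surprise me. I will run the plate as planned and report any loss as the effect of the whole ferment at 5%.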